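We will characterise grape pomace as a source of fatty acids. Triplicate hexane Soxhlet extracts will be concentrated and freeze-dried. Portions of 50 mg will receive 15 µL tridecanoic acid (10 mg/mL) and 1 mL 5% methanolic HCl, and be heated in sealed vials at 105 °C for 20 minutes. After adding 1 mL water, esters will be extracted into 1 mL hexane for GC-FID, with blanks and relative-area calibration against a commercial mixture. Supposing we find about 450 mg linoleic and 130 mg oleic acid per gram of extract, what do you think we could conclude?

Let's follow the oil through. Hexane also collects skin waxes and sterols, which add mass but are unlikely to imitate two such large ester peaks. Freeze-drying won't remove C18 lipids, and brief heating in a sealed vial should oxidise little.

Does the acidic methanol convert everything? We have roughly 25 mmol of methanol against under 0.2 mmol of fatty acyl groups, so there is plenty. Triglycerides dissolve poorly in it, though, and react more slowly than our free-acid standard, which could hide incomplete conversion. But these two acids already account for 58% of the extract, against roughly 80–85% in pure grape seed oil. Any shortfall is therefore limited, partly explained by waxes, and would make our figures conservative.

Adding water drives both standard and analyte esters into hexane, so transfer losses largely cancel. We have only 0.15 mg of standard against 22.5 mg of linoleic acid, but FID handles that range provided we dilute or split enough to avoid column overload.

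We can conclude that the extract is a linoleic-rich oil, about 45% linoleic and 13% oleic acid by mass, with a 3.5:1 ratio consistent with grape seeds. Multiplying by extraction yield gives the amounts per gram of dry pomace, which determine its value as a source.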